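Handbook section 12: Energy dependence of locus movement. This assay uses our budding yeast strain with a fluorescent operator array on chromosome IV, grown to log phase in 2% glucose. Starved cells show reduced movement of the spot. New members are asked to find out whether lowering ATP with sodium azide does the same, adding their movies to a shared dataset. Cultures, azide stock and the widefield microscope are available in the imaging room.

1. Deliver azide identically every time, and record how. Dosing a growing culture directly causes about twice the slowing seen after a sugar-free wash, possibly through stronger acidification. Matching doses is therefore insufficient. Run both routes together before any switch.
2. Wash five times in sugar-free medium, spinning for one to two minutes. Resuspend in 2% glucose medium with 0.02% azide for 30 minutes. This approximates starvation's ATP drop.
3. Prepare untreated, starved and washed-then-refed cells at equal medium pH, to separate handling from drug effects.
4. Measure ATP with luciferase, cytosolic pH with calibrated pHluorin, and cell volume, since each may change.
5. Image every 0.5 seconds for one minute. Take K as the ensemble mean square displacement slope over ten lags, starting from the first. Slowing is 1 − K(treated)/K(untreated).
6. Match cytosolic pH with potassium sorbate, and shrinkage with 0.4–0.8 M NaCl. If either reproduces the slowing, ATP loss is unnecessary to explain it.

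Few particles have been examined, so confirm the effect's size for this locus.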